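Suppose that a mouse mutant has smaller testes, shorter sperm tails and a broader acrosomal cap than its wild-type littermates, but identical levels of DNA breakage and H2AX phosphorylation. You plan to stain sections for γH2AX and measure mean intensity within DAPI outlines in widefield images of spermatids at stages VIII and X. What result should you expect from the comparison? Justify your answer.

Model answer: The groups differ in the shape of something that overlies the region being measured. If an overlying structure binds the probe, the reading depends on how much of the region it covers, even when the true target is constant.

The mutant's cap covers more of the nucleus. With unstained caps, the genotypes should read alike. With stained caps, the mutant could read higher and be wrongly described as having more breaks.

Either outcome is possible, because anti-γH2AX may cross-react with the developing acrosome, but this is unconfirmed and observations in round spermatids vary by laboratory. No-primary and sex-body controls would look the same in both cases.

To distinguish them, label acrosomes with peanut agglutinin at about 5 µg/mL, exclude bleed-through with single stains, and inspect confocal planes about 0.3 µm apart. Match steps carefully, as stage X spermatids of both genotypes contain genuine γH2AX. Keep the whole nucleus at stages where the signals do not overlap. Where they do, subtract an acrosome mask dilated by the measured blur, and report the excluded volume for each genotype. An excess arising from the cap should shrink or disappear after masking.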